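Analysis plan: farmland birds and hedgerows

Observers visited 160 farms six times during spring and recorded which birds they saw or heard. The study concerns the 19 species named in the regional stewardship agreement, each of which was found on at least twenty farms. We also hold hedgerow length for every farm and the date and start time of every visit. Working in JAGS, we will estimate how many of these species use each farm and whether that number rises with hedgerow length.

We will fit a standard multispecies occupancy model to the 19 named species and apply routine convergence checks.

Coverage this thorough would need extra care if we were estimating a regional total by adding unseen species under a Beta(0.001, 1) inclusion prior. When almost none are missed, their inclusion indicators can mix so slowly that R-hat for the total remains extreme after long runs. Here the agreement fixes the list, so the model contains no such indicators.

Logit occupancy will depend on standardized hedgerow length, and logit detection on standardized date and time. Species coefficients will come from community distributions whose means have normal priors with SD 2.25. At each iteration, we will sum the 19 occupancy states on each farm.

We will run three chains from dispersed values, inspect traces and effective sample sizes, and require R-hat below 1.1 for coefficients and hyperparameters. Failures will prompt longer runs, followed by a review of the model if needed. We will then report farm richness and hedgerow effects with 95% credible intervals, applying only to the listed birds.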